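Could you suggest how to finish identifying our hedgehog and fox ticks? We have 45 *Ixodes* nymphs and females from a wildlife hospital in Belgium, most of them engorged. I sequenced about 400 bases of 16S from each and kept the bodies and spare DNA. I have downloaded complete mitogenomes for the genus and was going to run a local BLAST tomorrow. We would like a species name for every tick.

Check those downloads first. A mislabelled mitogenome can give a flawless match, and you will see no warning if the real species is missing.

1. Draw up your candidates, including *I. hexagonus*, *I. canisuga*, *I. kaiseri* and *I. ricinus*, with synonyms. Find several independent, voucher-backed 16S sequences for each, or sequence identified specimens.
2. Trim all records to your fragment, add your reads and build a bootstrapped maximum-likelihood tree. Above all, confirm that each mitogenome's fragment lands among independently identified ticks of the same name. Shelve those that do not until verified, since they could be errors or real lineages.
3. Divide differing sites by compared sites for verified pairs, and put your cutoff between the within-species and between-species values.
4. Try the database on known ticks left out of it, then run yours. Distrust a perfect hit whose namesakes are all distant.
5. Confirm with COI and whatever morphology survives engorgement. Where these conflict, investigate both the reference and contamination, keep the body and report a provisional name.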